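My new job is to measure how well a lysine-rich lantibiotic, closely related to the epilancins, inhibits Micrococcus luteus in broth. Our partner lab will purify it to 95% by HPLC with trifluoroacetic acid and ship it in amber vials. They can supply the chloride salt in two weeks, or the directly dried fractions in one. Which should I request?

Equal purity makes these sound interchangeable, but that figure ignores counterions. Anything with multiple charges brings ions along from processing, and an activity measurement belongs to the whole salt.

The quicker shipment would contain trifluoroacetate. I wouldn't expect micromolar amounts to affect Micrococcus, yet such amounts markedly weaken the apparent activity of epilancin 15X, by an unknown mechanism. A relative may suffer likewise, and I could dismiss a good antibiotic as mediocre.

I'll wait for the chloride, and specify at least three overnight lyophilizations from 2 mM HCl. Only that final solid gets dissolved in water and quantified for my main assay. I'll also request a little unexchanged powder for replicate tests at equal molarity, which should tell me whether this relative shares the effect.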